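Messenger RNA for NSD1, an enzyme found in most human cells, is nearly absent from the HepG2 cancer line. Researchers who try to suppress it there are probably studying noise and off-target changes, however many samples they sequence.

Laboratory E. coli has the opposite problem. It seems an empty workshop for fastening foreign sugars to proteins, but remnants of its own sugar pathway can leave most of the protein bare. Whether something is missing or left over, the stock shapes the answer.

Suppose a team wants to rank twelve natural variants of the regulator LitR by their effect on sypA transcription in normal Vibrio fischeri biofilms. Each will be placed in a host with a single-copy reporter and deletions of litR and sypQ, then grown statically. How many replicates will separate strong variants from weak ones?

That depends on the gap between full and absent LitR activity, and here too the host shapes it. Without the polysaccharide gene sypQ, the gap is about twofold. With it, there is almost none. This rests on limited evidence and has no known mechanism, but the team could precisely rank effects that barely exist in normal biofilms.

Replication should be planned from matrix-intact strains. First compare those with and without litR, grown statically and thoroughly dispersed, and use their difference and variance to size the experiment. Run the sypQ pair alongside only to test genetic interaction. If the intact ratio is near one, find another output for ranking the variants.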